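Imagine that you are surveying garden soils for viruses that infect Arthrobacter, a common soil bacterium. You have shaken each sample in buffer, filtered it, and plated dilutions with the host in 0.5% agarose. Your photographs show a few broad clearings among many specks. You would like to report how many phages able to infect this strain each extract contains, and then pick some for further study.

Each of those clearings began with one infected cell. It burst, its progeny reached neighboring cells, and the cycle continued until the lawn stopped supporting it. If the patch was still too small to see, you recorded nothing. So your count depends on the gel as well as the soil.

How much can that matter? With familiar overlays of 0.5–0.75%, your answer can be several times too low. And please don't assume that paying for agarose protects you. At the same low concentration as everyday agar, it can give you plaques half as wide or smaller, and fewer of them. We suspect that its firmer network slows the phages down.

Start instead with three grams of bacteriological agar per liter of broth, which is 0.3%, over a 1.5% base. The evidence behind that choice is narrow, so test it on your own material. Put a single dilution series into 0.2%, 0.3% and 0.5% agar, two plates each, and do this three independent times. Use the same host density, overlay volume and incubation. Give the plates half an hour on a level bench at around 20 °C, and give the softest ones longer. If the top might slip, incubate them with their lids up.

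Next, photograph them with a ruler and measure plaques that stand alone. Multiply milliliters plated by dilution, and divide your count by that product. Now look at the log titers. Where do they stop climbing as the gel softens? That plateau is your best recovery, although you may still be missing particles. Choose the softest overlay there that sets properly and keeps plaques distinct. Typically you'll use 0.3%, or sparsely plated 0.2% when you need size. Then keep it for the whole survey.

There is one exception to remember. For jumbo phages, with genomes above 200 kb, agarose at around 0.15% can help, so add it to your comparison.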